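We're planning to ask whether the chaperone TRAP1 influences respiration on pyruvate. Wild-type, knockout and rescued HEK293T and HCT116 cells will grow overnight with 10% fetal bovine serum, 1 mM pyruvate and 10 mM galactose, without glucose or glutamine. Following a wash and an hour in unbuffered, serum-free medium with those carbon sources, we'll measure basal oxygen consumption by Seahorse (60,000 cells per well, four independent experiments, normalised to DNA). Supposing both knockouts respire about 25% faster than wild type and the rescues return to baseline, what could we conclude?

I first want to check whether 1 mM pyruvate lasts. At roughly 100 to 200 pmol of oxygen per minute per well, and 2.5 oxygen molecules per pyruvate, the cells would burn about 2.5 to 5 nmol an hour. Sixteen hours takes 40 to 80 nmol from the 100 to 200 nmol in a typical well, and lactate export could take more. Overnight depletion may be appreciable, but fresh assay medium supplies about 180 nmol against roughly 10 nmol oxidised during equilibration and measurement. All lines should therefore be measured with ample substrate.

Could other fuels explain the difference? Serum contributes roughly 0.5 mM glucose and a little glutamine, but these are largely consumed or washed away. Galactose is metabolised slowly and reaches mitochondria mainly as pyruvate anyway. Stored fat and amino acids may contribute, but pyruvate is probably the main fuel.

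With rescue in two backgrounds, I would conclude that TRAP1 restrains basal respiration in cells supplied with pyruvate and galactose, and that its loss raises oxygen consumption by about 25% without added glucose or glutamine. The result leaves open whether TRAP1 acts on pyruvate oxidation itself, ATP demand or proton leak.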